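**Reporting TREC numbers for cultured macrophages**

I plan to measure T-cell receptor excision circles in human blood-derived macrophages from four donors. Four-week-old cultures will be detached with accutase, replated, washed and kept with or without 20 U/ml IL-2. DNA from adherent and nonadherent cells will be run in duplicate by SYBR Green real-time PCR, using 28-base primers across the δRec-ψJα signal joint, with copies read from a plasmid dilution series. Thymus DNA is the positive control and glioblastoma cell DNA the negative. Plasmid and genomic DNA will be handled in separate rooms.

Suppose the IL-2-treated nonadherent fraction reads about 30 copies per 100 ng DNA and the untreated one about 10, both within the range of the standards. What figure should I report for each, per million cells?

Report roughly 2,000 copies per million cells for the IL-2-treated fraction and 660 for the untreated one.

A diploid human cell contains about 6.6 pg of DNA, so 100 ng represents about 15,000 cells, and each reading is multiplied by 66. SYBR Green could also count primer dimers or off-target products, but your glioblastoma DNA has the same primers and a human genomic background, so it would reveal either. With that control negative and the melt peaks matching thymus, the readings stand. Give the figures as approximate, per million cell equivalents in the nonadherent fraction, because sampling alone varies a 10-copy well by about 30%.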